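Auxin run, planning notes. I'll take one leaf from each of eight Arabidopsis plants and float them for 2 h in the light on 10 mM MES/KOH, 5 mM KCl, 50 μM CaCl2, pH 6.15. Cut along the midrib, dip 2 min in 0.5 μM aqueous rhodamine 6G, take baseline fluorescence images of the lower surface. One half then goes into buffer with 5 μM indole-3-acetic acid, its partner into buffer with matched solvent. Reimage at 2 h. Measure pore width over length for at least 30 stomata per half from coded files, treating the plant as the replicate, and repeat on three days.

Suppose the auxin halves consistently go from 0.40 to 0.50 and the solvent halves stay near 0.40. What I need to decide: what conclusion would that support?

I'll follow the dye first. Rhodamine 6G stains the pore margins, some washes into the buffer, and some may enter guard cells, where a lipophilic cation can collect in mitochondria and impair energy supply. Could that create this result? The exposure is only two minutes at 0.5 μM, and both halves receive it before the baseline images. The solvent halves hold steady, so staining, cutting and imaging cause no evident drift. Impaired energy supply should also blunt active opening. To mislead me, the dye would have to produce opening only when auxin is present, which is far-fetched at this dose.

Next I'll follow the auxin. Some stays in the bath, some enters through the pores and cut edge, and some is conjugated or degraded in the light. Those losses make the dose at the guard cells uncertain, but they would tend to weaken a response. Nor can 5 μM of a weak acid appreciably shift the pH of 10 mM MES. Auxin also reaches the mesophyll, so signals from other cells could contribute, although that would still be an effect of auxin.

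Finally, the pore outline becomes a ratio. Dye loss over two hours could shift the apparent edges, but it should do so in both halves, and the controls stay at 0.40. Since pore length changes relatively little, a rise to 0.50 means pores roughly a quarter wider.

I would conclude that 5 μM indole-3-acetic acid promotes stomatal opening on the lower surface of illuminated Arabidopsis leaves in this buffer, raising width over length by about 0.10, or 25%, in two hours relative to the paired solvent controls. That leaves open whether it acts directly on guard cells and whether endogenous auxin does the same in intact plants.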